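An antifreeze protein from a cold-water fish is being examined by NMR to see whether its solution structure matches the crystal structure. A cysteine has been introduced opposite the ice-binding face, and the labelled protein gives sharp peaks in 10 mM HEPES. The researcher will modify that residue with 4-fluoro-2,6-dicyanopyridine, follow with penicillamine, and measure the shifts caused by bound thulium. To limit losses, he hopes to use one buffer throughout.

**1. Can he do everything in his NMR buffer with a few millimolar penicillamine?**

He should not count on it. Although other cyanopyridines ligate under such conditions, the protein-bound dicyanopyridine reacts slowly and is sensitive to salt. With cysteine at around 10 mM, even an overnight wait generally leaves two free nitriles in salt-free buffer and one in 300 mM NaCl. The finished chelator must have none. Penicillamine also bears a charged carboxylate, so he should use the same remedy: **half-molar aminothiol in 300 mM NaCl**. Salt may work by screening repulsion, though this remains a conjecture.

**2. What should he do at the bench?**

He first reduces the protein and clears the reductant. Provided the cysteine is well exposed, 250 µM 4-fluoro-2,6-dicyanopyridine will modify 50 µM protein overnight at 25 °C and pH 7.5. He washes out the surplus with 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl. Next comes a 30-minute reaction at 25 °C, whose final composition is 0.5 M penicillamine, 300 mM NaCl, 50 mM Tris-HCl, 10 mM TCEP and 50 µM protein, with the pH set to 7.5.

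**3. When is the sample ready for thulium, and how much should it receive?**

It is ready when it weighs 391 Da more than the starting protein, made up of 127 Da and two additions of 132 Da. Peaks at +127 or +259 Da should send him to his NaCl and penicillamine concentrations before he blames oxidation or prolongs the reaction. Little is known about how the salt requirement varies among proteins, so he should lower either ingredient only after tracking conversion over time at several levels.

After complete conversion, he can restore the HEPES buffer. He determines concentration using the protein's 280 nm coefficient plus 5400 M⁻¹ cm⁻¹, then adds about 0.6 equivalents of thulium. Ignoring the tag's absorbance would overdose the metal, risking broad signals and precipitate.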